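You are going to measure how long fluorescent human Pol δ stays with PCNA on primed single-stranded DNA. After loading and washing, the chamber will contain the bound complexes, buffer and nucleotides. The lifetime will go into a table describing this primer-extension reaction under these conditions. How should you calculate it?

An isolated polymerase's lifetime can mislead when used to predict exchange at a helicase-containing fork. Here it describes only the reaction being measured, so ordinary dwell-time analysis applies.

1. Time each spot until it disappears, treating those that outlast the movie as censored so that long events still count.
2. Fit the survival curve to exp(−kt) to obtain the signal-loss rate.
3. Subtract the usual photobleaching rate, since bleaching also removes spots.
4. Report the reciprocal as the lifetime, with the substrate, buffer and temperature, so that others can reproduce it.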